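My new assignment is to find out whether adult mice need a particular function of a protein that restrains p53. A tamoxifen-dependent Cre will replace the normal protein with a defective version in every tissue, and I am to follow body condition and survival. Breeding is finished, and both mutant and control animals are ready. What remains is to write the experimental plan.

Most people would inject tamoxifen in oil intraperitoneally, treat the controls alike and attribute any mutant deaths to the lost function. I cannot rely on that logic here. An animal with p53 poised for activation may suffer serious intestinal injury from an injection that its littermates shrug off. I would get a convincing survival curve for a genotype that might be perfectly survivable.

My plan will specify the subcutaneous route, with ethical approval. Provided the mice exceed 20 g, they will get 3 mg to start and 2 mg on the three following days. I should not have to sacrifice recombination for this, but I must demonstrate it, so I will include allele-specific PCR, a p53 stain and, if possible, a reporter.

The route effect is known only for E3-dead MDM2, and thinly even there. I will test it in a handful of my own animals, with daily weighing and gut histology on days 5 and 10. Should illness appear around induction, the word "essential" waits until I have compared both routes at equal dose and equal switching.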